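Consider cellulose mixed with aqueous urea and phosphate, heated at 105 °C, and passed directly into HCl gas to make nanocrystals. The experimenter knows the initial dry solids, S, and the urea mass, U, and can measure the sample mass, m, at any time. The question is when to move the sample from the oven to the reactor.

The mass comprises water, lasting solids, and urea with its labile products. Evaporation removes the water early. Slow decomposition then removes approximately U, so m/S approaches 1 − U/S, plus a little retained ammonia. A dry sample that is still steadily losing mass is therefore undercured, however white, and such material blackens instantly and irreversibly in room-temperature HCl. It follows that you should plot m/S and transfer only when it nearly flattens near that limit, usually after two to three days. The safe residue level is unknown, so expose a small portion first.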